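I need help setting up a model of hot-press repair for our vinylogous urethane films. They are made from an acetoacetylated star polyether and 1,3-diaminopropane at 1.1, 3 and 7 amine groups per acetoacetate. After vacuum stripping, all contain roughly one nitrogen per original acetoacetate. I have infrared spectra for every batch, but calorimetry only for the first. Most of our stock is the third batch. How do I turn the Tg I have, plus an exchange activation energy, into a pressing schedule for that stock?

Measure the stock itself before modeling it. Borrowing Tg from the 1.1 batch will probably overestimate it, and the stock may exchange bonds less readily too.

At a feed of 7, much of the diamine initially binds through one end. Its other end can attack the same enamine, giving a ring of n + 3 atoms for an n-atom spacer. Yours makes a six-membered aminal, which links nothing and apparently persists through stripping. Matching nitrogen contents therefore do not establish matching networks.

1. Measure Tg and transition width for all three batches. Expect a maximum near stoichiometry followed by a decline. A broad transition also makes a single Tg a poor guide to softening.
2. Compare swelling or rubbery modulus. Greater swelling or a lower modulus in the stock would indicate fewer crosslinks.
3. Examine spectra from before and after stripping. Enamine absorbs near 1649 and 1597 cm⁻¹. Renewed absorption at 1739 cm⁻¹ with a band near 1238 cm⁻¹ points toward aminal, while unreacted acetoacetate also shows its ketone at 1714 cm⁻¹.
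4. Test each batch for exchange by fast scanning calorimetry. Cool at 0.005–0.1 K/s and reheat at 50–1000 K/s, watching for a second endotherm above the glass transition. A large excess can eliminate this event.
5. For each event present, plot ln(β/T²) against 1/T, where β is heating rate and T is event temperature in kelvin. The slope is −Ea/R. Expect exchange to have a much lower apparent barrier than the glass transition. If its endotherm is missing, do not substitute another batch's value.
6. Build the schedule from batch-specific values and verify it on a damaged coupon. If the stock is poorly connected, remake it at 1.0–1.2 or with a longer diamine. Refine the feed with close spacing between 1 and 2.5, using a long diamine control, which should plateau.

Ring formation is a probable explanation supported in only one polymer, so let these measurements decide whether the stock is usable.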